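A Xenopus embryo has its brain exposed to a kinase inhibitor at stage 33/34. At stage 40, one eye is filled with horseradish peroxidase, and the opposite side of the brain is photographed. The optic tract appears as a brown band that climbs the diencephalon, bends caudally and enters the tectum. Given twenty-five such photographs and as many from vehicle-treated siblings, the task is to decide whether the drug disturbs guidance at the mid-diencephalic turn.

The band consists of many overlapping axons. Suppose N reach the turn and a fraction p continue normally, while the others stop.

The continuing axons set the angle, and the farthest set tract length and tectal arrival. Provided enough pass to be visible, none of these scores need change as p falls.

Width, however, tends to grow with axon number. Width at the turn reflects N, and width farther on reflects pN. Dividing one by the other helps offset differences in size and filling:

R = greatest width beyond the turn / width at the turn.

Measure both perpendicular to the tract on coded images, with landmarks, edges and search limits fixed from controls. Include every well-filled brain whose axons reach the turn, however normal its tectum looks, and assign zero when none pass. Expect controls near 1, and test whether treated siblings fall below them.

R does not equal p, because packing also affects width. Spreading at the turn lowers R, and spreading afterward can conceal a stall. Therefore inspect both widths, and look for axon endings at the turn.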